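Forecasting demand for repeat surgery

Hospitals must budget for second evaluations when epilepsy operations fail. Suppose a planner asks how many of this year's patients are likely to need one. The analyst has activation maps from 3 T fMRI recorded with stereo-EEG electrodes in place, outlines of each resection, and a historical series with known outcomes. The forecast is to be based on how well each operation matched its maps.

A quick count of spared dominant peaks would assign failure to many people who will do well. Electrode artefact may reduce the crucial activation to a secondary cluster, and removing such a cluster is often followed by good seizure control.

Begin with positive maps at z > 3.1 and cluster P < 0.01, retaining those whose two leading cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Review every retained map against the coregistered cavity. Treat a map as signalling likely failure only when no significant cluster was resected.

Where surgery took only a weaker cluster, or part of the main cluster without its peak, the map is indeterminate. Expect this for around two in five retained maps. Budget for these patients, and those without confident maps, using ordinary clinical estimates with a wide range. Allow for failures after peak removal too, as perhaps only half will do well.

This distinction rests on little evidence and has not held uniformly across centres. Check forecasts with and without pooling against the historical series before committing funds.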